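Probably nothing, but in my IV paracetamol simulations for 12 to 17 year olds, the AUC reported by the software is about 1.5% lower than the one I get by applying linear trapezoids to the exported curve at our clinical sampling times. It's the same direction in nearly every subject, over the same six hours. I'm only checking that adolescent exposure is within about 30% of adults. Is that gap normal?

Yes, that gap is normal, and it is in the direction you'd expect. After the infusion, paracetamol concentrations fall roughly exponentially, so a straight line between two sampling times sits slightly above the true curve. Linear trapezoids therefore add a little area in each declining interval, while the software works from a much finer time grid. Every subject has a similar curve shape, which is why the difference nearly always goes the same way.

A 1.5% difference is negligible against a 30% margin, so carry on with your comparison. Just use the same method and time window for adolescents and adults, and most of that small bias will cancel in the ratio. I'd use the software's AUC if both groups are simulated. If the adult value comes from a clinical study, match its sampling times and calculation method, and make sure it covers zero to six hours, since AUC to infinity would be noticeably larger.

If you'd like the two numbers to agree more closely, switch to linear-up/log-down trapezoids, or apply your current calculation to the full exported time grid. Either should shrink the gap, but neither is necessary here. A sentence in your methods saying how AUC was calculated is enough.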